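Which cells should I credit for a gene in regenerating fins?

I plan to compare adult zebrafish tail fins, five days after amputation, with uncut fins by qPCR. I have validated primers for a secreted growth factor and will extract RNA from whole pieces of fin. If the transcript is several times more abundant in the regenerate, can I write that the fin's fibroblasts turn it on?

Best answer: That wording needs localization, because your extract includes blood, and fish red cells have nuclei. In adult newts, red cells carry growth factor and metalloprotease transcripts and pile up in limb blastema vessels. Newtic1, a gene enriched in bulk forelimb blastema, marks those cells. That link isn't established for fish or for growth factors, and results vary among labs, so test your own fins.

Begin with qPCR on whole blood. If it is positive, test purified erythrocytes, since leukocytes could also be responsible. Keep going even if it is negative, as cells at the wound can differ from those in circulation.

Spend most of your effort on day-five sections. Stain for the factor, identify red cells and vessel walls, and see whether the signal is inside vessels. A nucleus does not make a positive cell a fibroblast. Since secreted protein travels, try in situ hybridization too, comparing globin-positive cells with their neighbors. Transcript concentrated in red cells implicates them.

For now, write "enriched in whole regenerating fin" and list erythrocytes as a possible source.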